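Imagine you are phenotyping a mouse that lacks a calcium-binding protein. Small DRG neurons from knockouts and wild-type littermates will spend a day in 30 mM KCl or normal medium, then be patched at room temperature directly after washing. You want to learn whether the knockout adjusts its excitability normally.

**Why not simply compare step rheobase?**
Even in wild types it rarely shifts clearly, although ramp rheobase rises and strong steps evoke fewer spikes. A defective knockout could look normal.

**What should each neuron receive?**
Apply 1 s ramps and steps from −60 mV, in 10 pA increments up to 1 nA, counting spikes at one to four times step rheobase.

**What if a neuron fires only to steps?**
That is a result. Report the fraction, score them as 1 nA, and also analyze responders separately. Judge the knockout by comparing its KCl-induced changes with the wild type's.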